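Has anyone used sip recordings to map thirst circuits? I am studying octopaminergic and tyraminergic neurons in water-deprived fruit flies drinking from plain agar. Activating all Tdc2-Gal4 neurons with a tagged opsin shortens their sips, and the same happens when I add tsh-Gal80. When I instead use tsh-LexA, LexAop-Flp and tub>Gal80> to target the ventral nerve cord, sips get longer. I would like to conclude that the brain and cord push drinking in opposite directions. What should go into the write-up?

You need a cell count from the flip-out brains before drawing that conclusion. A tsh intersection can remove most brain expression while sparing a handful of neurons, and those few may act oppositely to the full brain population. Your reversal could therefore arise entirely within the head.

The serotonin driver Trh-Gal4 illustrates the risk. Its tsh flip-out can retain lateral subesophageal and posterior lateral protocerebral neurons, with the former positioned like known sugar-responsive cells. Longer sucrose sips in starved flies of that genotype must be assigned to both clusters plus the cord until they are tested separately. Tdc2 might leave different cells or none, so you have to look.

Image the opsin tag in several flies of the exact genotype you assayed, co-stain for Tdc2, and search the whole brain, especially the subesophageal zone. If no brain cells express it and your light and genetic controls are clean, the cord interpretation stands. Otherwise, name every labeled cluster in your conclusion. Then eliminate the brain expression, confirm the loss by imaging, and see whether water sips still lengthen.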